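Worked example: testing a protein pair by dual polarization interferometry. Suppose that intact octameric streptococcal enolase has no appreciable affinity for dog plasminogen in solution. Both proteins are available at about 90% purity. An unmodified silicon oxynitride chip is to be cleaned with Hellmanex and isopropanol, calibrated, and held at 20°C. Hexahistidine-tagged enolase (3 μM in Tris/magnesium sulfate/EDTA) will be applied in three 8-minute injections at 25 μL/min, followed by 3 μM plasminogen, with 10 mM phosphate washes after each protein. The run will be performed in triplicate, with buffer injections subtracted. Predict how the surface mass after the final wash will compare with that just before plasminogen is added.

The absence of binding in solution predicts an unchanged surface mass only if enolase on the chip remains like enolase in solution. Here the histidine tag provides no defined attachment, because the chip has no nickel chelate. The protein adsorbs directly to silicon oxynitride through many contacts, which can flatten the octamer, separate subunits or partly unfold them. Plasminogen's kringle domains bind accessible lysines, and enolase has terminal and internal lysine sites that such distortion can expose.

The amounts also allow the surface to select an unrepresentative fraction. The three injections deliver 600 μL, or roughly 85 μg if the concentration refers to subunits. A monolayer holds roughly 2–4 ng/mm², amounting to perhaps a tenth of a microgram over the channels. Even a 1% population of dissociated or damaged enolase would be enough to cover the surface if it adsorbed preferentially, as would some of the 10% impurities. Little altered protein is needed: plasminogen weighs about twice as much as an enolase subunit, so binding to one subunit in twenty would add about 10% to the layer, which is readily detectable. Adsorption to uncovered chip could add more. Buffer subtraction removes neither contribution.

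Loss of enolase during washing acts in the opposite direction. However, loosely held material should mostly leave in the first phosphate wash, and the remaining protein should desorb too slowly to offset uptake from 3 μM plasminogen. Plasminogen held through several kringles should likewise wash off slowly.

The surface mass after the final wash should therefore be clearly higher than just before plasminogen was added, although the size of the increase cannot be calculated from these facts. The likeliest cause is binding to surface-altered enolase, which is compatible with the intact octamer having no appreciable solution affinity. A surface coated with an unrelated protein would assess general sticking, while calorimetry or sedimentation of the mixture would test the free proteins.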